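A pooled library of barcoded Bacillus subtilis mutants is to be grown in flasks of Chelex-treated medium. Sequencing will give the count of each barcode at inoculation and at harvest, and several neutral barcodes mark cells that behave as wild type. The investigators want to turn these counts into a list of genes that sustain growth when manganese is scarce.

A barcode's share falls only when its carrier grows more slowly than the pool. Define R = (final mutant count / initial mutant count) / (final neutral count / initial neutral count).

Suppose a mutant needs extra manganese, but iron can compensate. With every other metal restored, it keeps pace and R stays near one. Deeper sequencing cannot recover a difference that never arose, and 1 µM iron can be enough to erase it.

It follows that manganese, iron and zinc must all be withheld. Use Chelex-treated RPMI with 1% casamino acids, adding only 1 mM MgCl₂ and 100 µM CaCl₂. Confirm that wild type grows, preculture the pool overnight in this base, and dilute 1:100 into base, each metal separately at 1 µM, and all three. Harvest before the plateau.

Select barcodes with R below one that manganese moves toward one, including those iron rescues. Because three metals were withheld, verify individually that each defect worsens without manganese importers, against the importer-deficient parent.

Masking is documented for just one gene in another species. Your iron flask tests its relevance here.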